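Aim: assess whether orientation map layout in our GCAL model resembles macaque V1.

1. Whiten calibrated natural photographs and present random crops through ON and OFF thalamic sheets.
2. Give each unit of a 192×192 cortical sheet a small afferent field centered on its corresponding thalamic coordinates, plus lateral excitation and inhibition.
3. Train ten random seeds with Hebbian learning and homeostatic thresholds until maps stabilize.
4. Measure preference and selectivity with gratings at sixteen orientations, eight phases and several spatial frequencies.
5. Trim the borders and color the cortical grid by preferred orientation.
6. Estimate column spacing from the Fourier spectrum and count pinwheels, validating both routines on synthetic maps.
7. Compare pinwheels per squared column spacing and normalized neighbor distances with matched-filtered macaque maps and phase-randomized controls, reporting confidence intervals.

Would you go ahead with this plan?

Suppose we sit at one cortical unit during training. It sees a small patch of whitened images through ON and OFF inputs, competes with its neighbors and adjusts its threshold to maintain its target activity. Its position is assigned, but its orientation preference is learned. Because afferent fields follow thalamic coordinates and lateral connections act across the sheet, neighboring grid positions really do represent neighboring cortex. Coloring that grid therefore gives us something comparable to an imaged map.

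Next we switch the unit to gratings. Could testing change what we are measuring? It could if learning and threshold adaptation continued, but ordinary GCAL map measurement suspends plasticity and resets activity between stimuli, and nothing here suggests otherwise. Eight phases keep a phase-sensitive unit from being missed, while several spatial frequencies and sixteen orientations should sample its tuning adequately.

A unit near the edge has fewer neighbors and may develop distorted preferences, but we trim those regions. Natural photographs may also favor horizontal and vertical orientations even after whitening. That is a legitimate outcome of the model's visual input, though, and does not invalidate the layout measurements. The finite sheet limits how many pinwheels each map holds, which should show up as uncertainty across the ten seeds.

The most serious interpretive risk is that a pinwheel density near π can also arise from suitably filtered random maps. We have covered this with phase-randomized controls and neighbor distances, which test for organization beyond the spectrum. Spacing errors become amplified when squared, and smoothing can erase close pinwheel pairs, but synthetic validation and matched filtering address both. If model, macaque and controls all agree, we will simply have learned that these statistics cannot distinguish them.

I would go ahead as planned. I am fairly confident that the remaining risk of a misleading comparison is low for the stated aim, which concerns resemblance in layout and does not require macaque maps to develop by the same mechanism.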